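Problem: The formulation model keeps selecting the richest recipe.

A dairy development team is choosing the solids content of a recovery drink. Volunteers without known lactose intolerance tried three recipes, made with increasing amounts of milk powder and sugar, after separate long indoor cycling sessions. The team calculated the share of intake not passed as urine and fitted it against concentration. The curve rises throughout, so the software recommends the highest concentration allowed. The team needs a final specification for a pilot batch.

Likely cause: The fitted response treats water lost in stool as water kept. Hard exercise may reduce carbohydrate absorption, and richer recipes can then leave more sugar and water in the bowel, regardless of lactose screening. This error can grow with concentration, making a flat or falling curve appear to climb.

First check: Ask volunteers about bowel movements after each recipe. Divide the richest recipe's mean urine saving by 0.90 and by 0.75 to find the extra stool that would remove it. A 90 ml saving is gone at 100–120 g per person, or roughly one large loose stool among six people. Mark the existing retention values as upper bounds.

Remedy: Rerun the sessions with stool measured for every recipe.

1. Subtract solids from drink mass to get water intake, and include other food and drink. Log lactose content and carbohydrate per kilogram.
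2. Provide meals low in fermentable carbohydrate the previous day. Record breath hydrogen and gut symptoms at baseline and every 30 minutes for four hours or longer. An increase beyond 10–20 ppm points to malabsorption, even without symptoms, but cannot be converted into water lost.
3. Collect urine and stool in separate containers. Weigh and grade every stool, score none as zero, and follow up for diarrhoea after departure.
4. Compute water intake − urine − (stool mass × water fraction) − sweat and respiratory losses. Find the fraction by drying, or run values from 0.75 to 0.90.
5. Refit within volunteers and inspect individual curves, because one or two people can drive the average.
6. Compare the balance with plasma volume, plasma osmolality and nude mass change. Mass includes fluid still in the gut.

Decision: Fix the specification only if the same recipe leads across the plausible fractions, and otherwise report the choice as unresolved. The richest may still win. Evidence on the size of these losses is limited, so use your own measurements and avoid a fixed penalty.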